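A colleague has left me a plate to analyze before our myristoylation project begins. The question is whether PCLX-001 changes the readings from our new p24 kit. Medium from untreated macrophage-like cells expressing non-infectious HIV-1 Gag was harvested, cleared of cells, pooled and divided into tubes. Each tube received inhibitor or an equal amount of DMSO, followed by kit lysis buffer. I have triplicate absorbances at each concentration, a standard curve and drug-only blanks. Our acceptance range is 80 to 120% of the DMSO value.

Seeing this drug beside a supernatant ELISA reminds me of what can happen in treated cultures. Cells that cannot myristoylate Gag stop making particles but may release soluble Gag, so total p24 can climb while particle output collapses. That requires living cells to be making Gag in the presence of the inhibitor.

Here the drug went into medium after the cells were gone. Every tube came from the same pool and started with the same mixture of soluble and particle-associated Gag. Nothing was being synthesized or released, so the drug could not have altered either process. This is an ordinary interference test, and the direct ELISA comparison is the right one.

1. I will check that the standards behave properly and that the sample absorbances lie within the working range.
2. I will compare the drug-only blanks with the ordinary blank to see whether the compound produces a signal of its own.
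3. I will subtract the ordinary blank, convert absorbances to concentrations and apply any dilution factor.
4. I will average each triplicate and calculate its coefficient of variation, flagging any that exceed the kit's precision limit.
5. I will calculate recovery as 100 × mean p24 with inhibitor / mean p24 with DMSO at each concentration.
6. I will compare those values with our 80 to 120% range and look for a trend with concentration.

If all concentrations pass, I will report no meaningful interference over the range tested. If one fails, I will repeat it and see whether diluting the sample restores recovery. A reproducible shift in either direction would reflect an effect of the compound on detection.

Pelleting these samples would add nothing to that answer. I will work from the plate as it stands and send back the recovery table, with the axis of the accompanying plot labeled "p24 recovery, percent of DMSO".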